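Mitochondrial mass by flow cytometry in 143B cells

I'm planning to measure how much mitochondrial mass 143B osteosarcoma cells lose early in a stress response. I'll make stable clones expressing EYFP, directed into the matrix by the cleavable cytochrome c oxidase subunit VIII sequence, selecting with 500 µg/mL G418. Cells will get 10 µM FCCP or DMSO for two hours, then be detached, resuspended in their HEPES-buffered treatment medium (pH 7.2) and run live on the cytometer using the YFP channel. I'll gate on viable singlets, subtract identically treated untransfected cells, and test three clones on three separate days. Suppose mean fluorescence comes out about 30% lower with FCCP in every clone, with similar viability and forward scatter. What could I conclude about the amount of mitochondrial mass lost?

Let's draw what sets our signal: the number of EYFP molecules times the brightness of each. To read it as mass, we need brightness to stay constant. Could crowding in the matrix quench it? Each chromophore is shielded inside a protein barrel, so self-quenching is weak, and it would also have to change sharply between treatments. We can set that aside.

Protons, however, do reach the chromophore. EYFP has a pKa near 7 and goes dark when protonated. A respiring matrix sits near pH 8, and FCCP, a protonophore, pulls it toward cytosolic pH within minutes. Going from pH 8 to 7.2 takes us from roughly 90% to 60% fluorescent molecules, a drop of about a third with every mitochondrion still present. Our cells are measured live in FCCP, so the effect persists in the cytometer. Every clone will show it, and subtracting untransfected cells won't remove it.

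Could real loss contribute? Depolarisation triggers mitophagy and blocks new reporter import, but two hours is short for clearing 30% of the mitochondria or of a long-lived protein. Both contributions are probably small.

So we can't conclude how much mass was lost, or that any was. The likeliest reading is matrix acidification. We can check by adding FCCP just before acquisition, which should reproduce most of the drop. To measure loss, we should clamp both groups to the same pH with nigericin and monensin in high-potassium buffer, or fix and permeabilise them in a common buffer, then confirm with citrate synthase activity per cell.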